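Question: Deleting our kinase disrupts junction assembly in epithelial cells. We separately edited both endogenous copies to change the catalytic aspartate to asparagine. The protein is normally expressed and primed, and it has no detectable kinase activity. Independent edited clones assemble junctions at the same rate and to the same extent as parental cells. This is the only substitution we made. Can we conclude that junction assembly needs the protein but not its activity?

Best answer: Yes, report that catalysis is dispensable for junction assembly under your conditions. A lone mutant is ambiguous when it fails, since even a primed protein may have lost non-catalytic functions. That is when you compare substitutions and measure their ATP affinities. Yours works, so it evidently retains what junctions need. It also matches parental cells at endogenous expression, with no overshoot to suggest a bypass. Experience with inactive mutants is mixed across labs, so check again before extending the claim to another cell type or function.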